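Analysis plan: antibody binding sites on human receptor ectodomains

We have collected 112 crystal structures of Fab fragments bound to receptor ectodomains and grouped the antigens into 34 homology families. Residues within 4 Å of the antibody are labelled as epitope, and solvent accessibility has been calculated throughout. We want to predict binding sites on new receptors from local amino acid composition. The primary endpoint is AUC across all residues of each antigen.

Within each training fold, split by family, we will compute L(a) = log[p_epitope(a)/p_background(a)] for each amino acid, using pseudocounts and redundancy weights. The background will contain every non-epitope residue, including buried ones. Each residue's score will sum L over neighbours within Cα distance k, weighted by 1 − 0.8d/k at distance d, with k tuned from 4 to 28 Å.

A surface-only background would discard the surface-versus-core composition that our endpoint rewards, and a separate exposure term would not fully restore it. We will adopt a filtered table only if it wins on identical folds.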